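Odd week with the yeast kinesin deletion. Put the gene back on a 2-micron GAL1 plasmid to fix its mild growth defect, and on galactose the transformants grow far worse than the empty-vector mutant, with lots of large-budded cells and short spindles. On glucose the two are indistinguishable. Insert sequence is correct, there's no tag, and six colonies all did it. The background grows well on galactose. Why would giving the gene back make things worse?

You have most likely given back far too much. GAL1 on a 2-micron plasmid can produce vastly more kinesin than the native gene, and spindles depend on balanced motor forces and microtubule dynamics. Large-budded cells with short spindles suggest a pre-anaphase delay, probably through the spindle checkpoint. Galactose dependence in all six colonies, with a healthier empty-vector control, fits overexpression well.

I'd reclone the gene with its own promoter and terminator, roughly 500 bp upstream and 250 bp downstream, in a CEN plasmid such as pRS316. Spot tenfold dilutions on selective glucose medium beside the wild type and mutant carrying empty vector. Since the defect is mild, 37 degrees or benomyl may make rescue easier to see. If even the CEN version is troublesome, integrate a single copy.

Meanwhile, put your existing plasmid into the wild type. The same arrest on galactose would confirm toxicity independent of the deletion. For a clean look, grow in raffinose, add 2% galactose and score buds and spindles over three to four hours.

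I wouldn't spend long titrating galactose, because the response is steep and plasmid copy number varies between cells. Keep the transformants on glucose, too: galactose selects for low copy number and suppressors, which can pass for rescue.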